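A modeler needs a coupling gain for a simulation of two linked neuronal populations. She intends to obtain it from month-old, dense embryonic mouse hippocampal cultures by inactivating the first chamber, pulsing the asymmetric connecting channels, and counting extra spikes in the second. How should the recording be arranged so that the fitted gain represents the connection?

Each pulse recruits axons, which drive downstream spikes. Assuming proportionality, the count is R = gf, where g is the gain and f is the fraction of axons remaining excitable. Thus R estimates g only when f is near one.

Upstream tetrodotoxin removes most responses, probably by lowering f, while downstream spontaneous firing keeps its usual rate. Glutamate antagonists spare axons, abolishing upstream responses while preserving R. Although age and scoring differences may contribute to that contrast, her best choice is to fit g with 50 µM CPP plus CNQX upstream.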